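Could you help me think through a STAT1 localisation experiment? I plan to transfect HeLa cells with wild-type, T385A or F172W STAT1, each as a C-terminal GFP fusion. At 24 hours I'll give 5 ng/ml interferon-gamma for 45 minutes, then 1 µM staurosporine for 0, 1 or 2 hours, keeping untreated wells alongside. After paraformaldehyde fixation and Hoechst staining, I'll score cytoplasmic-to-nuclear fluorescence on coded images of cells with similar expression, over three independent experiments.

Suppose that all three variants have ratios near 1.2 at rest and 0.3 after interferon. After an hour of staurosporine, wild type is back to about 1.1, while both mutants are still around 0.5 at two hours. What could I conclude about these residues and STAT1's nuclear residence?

Interferon-gamma causes JAKs to phosphorylate STAT1 on tyrosine 701, and the resulting dimers enter the nucleus. They can leave efficiently only after releasing DNA and being dephosphorylated, which is helped by rearrangement from a parallel to an antiparallel dimer. Staurosporine stops further phosphorylation, so your time course follows how quickly the activated pool is switched off and returned to the cytoplasm.

GFP adds about 27 kDa and can slow STAT1 shuttling, so it is fair to ask whether it could create the difference. All three proteins carry the same tag in the same place, though, and you are comparing similar expression levels. The tag would have to hinder both mutants selectively, although the substitutions lie in separate domains, well away in sequence from the fusion point. Tagged wild type also accumulates and returns within an hour, and the mutants match it at rest and after stimulation. The tag might shift the absolute timing, but it is not a credible explanation for this gap.

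You could conclude that both T385A and F172W markedly prolong STAT1's nuclear residence after activation, without evidently changing its resting distribution or the accumulation reached at 45 minutes. Wild type has recovered roughly 90% of its change in ratio by one hour, whereas the mutants have recovered only about 20% by two. That implicates F172, in the coiled-coil domain, and T385, in the DNA-binding domain, in the timely termination of nuclear accumulation.

The likeliest mechanism is slower dephosphorylation, because these two domains form the antiparallel dimer interface. Imaging measures retention rather than its cause, so to establish that step, blot for phospho-Y701 and total STAT1 over the same chase, reading the larger fusion band. I would expect the phosphate to disappear quickly from wild type and persist on both mutants.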